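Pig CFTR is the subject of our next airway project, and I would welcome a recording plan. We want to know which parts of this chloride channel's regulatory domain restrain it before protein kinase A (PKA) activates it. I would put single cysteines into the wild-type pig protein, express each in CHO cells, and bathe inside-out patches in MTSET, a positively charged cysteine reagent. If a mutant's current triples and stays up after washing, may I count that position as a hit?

Counting it straight away could credit your cysteine with something the starting construct does anyway. In inside-out HeLa patches, MTSET raises the current of human C832A-CFTR two- to threefold with no cysteine added, and a rise produced before PKA outlasts washing. Laboratories differ in what they find, and the effect isn't established for pig CFTR in CHO cells. If it carries over, irrelevant positions will look like hits.

Begin with the unaltered pig channel. Give a few patches 50 µM MTSET or vehicle on the cytoplasmic side, some before PKA and some after, and then wash. Keep 1 mM ATP in every solution and subtract leak, since currents before PKA are tiny.

Then put the parent and every mutant through the same routine.

1. Record for more than three minutes in ATP without PKA.
2. Apply MTSET, starting at 50 µM, until the current levels off.
3. Wash with ATP solution.
4. Add 75 nM PKA and wait for a plateau.
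5. Divide the current after MTSET by the ATP-only current, and separately by the final PKA current. Report both values.

If MTSET does no more than vehicle to the parent, even a doubling in a mutant may belong to the site. If the parent responds, its measured response is the standard that a hit must clearly differ from. To cross-check a promising region without reagent, substitute alanine or lysine at the site and, separately, at its neighbours.

*"Do we actually know why the human channel reacts when nobody has added a cysteine?"*

The cause is unsettled. Its remaining native cysteines are the likely targets, but another protein in the patch could be responsible. The comparison works in either case, so record the pig parent first and count a tripling only if it stands clearly apart from that result.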